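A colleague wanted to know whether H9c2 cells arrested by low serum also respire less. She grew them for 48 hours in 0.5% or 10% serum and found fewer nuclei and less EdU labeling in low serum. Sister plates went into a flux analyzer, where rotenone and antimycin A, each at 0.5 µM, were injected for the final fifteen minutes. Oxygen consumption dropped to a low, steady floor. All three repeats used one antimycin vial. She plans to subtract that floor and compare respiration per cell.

Using one vial throughout is customary, and its weakness is that every repeat inherits that vial's quirks. This matters when arrest after a day or two in high-dose antimycin is blamed on complex III, because other lots may leave cells dividing. Here, however, antimycin arrived only in the last fifteen minutes of respirometry, so it cannot have caused the arrest. She needs no additional lots. She should subtract each well's final rate from its baseline rate, divide by cell number, and compare the serum conditions across her three repeats.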